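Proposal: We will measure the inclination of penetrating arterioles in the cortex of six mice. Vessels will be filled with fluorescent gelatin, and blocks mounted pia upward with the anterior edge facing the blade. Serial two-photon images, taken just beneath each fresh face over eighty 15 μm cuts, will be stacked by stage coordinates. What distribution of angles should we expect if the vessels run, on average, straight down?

Review: Fading with depth should not arise, since every image is taken near a fresh surface. However, inclination is here read from position across a sequence, and anything that creeps steadily during a sequence becomes indistinguishable from a slope in the object.

These stacks can creep by up to a few hundred microns, chiefly along one axis and probably through the blade's repeated push, while adjacent images look well aligned. The distribution may therefore be centred away from zero. At 2 μm per cut, upright vessels would lean by nearly 8°. With identical mounting, all six mice could appear to share an anteroposterior bias. The actual size cannot be predicted for your instrument.

Please measure the drift in every block by surrounding the tissue with fluorescent agarose spheres about 90 μm wide, a few hundred to a plane. Each spans about six sections and should keep one lateral centre throughout. Match those centres between planes, fit all the plane offsets jointly with one held at zero, and subtract them before tracing vessels. The proposal can then predict a distribution centred on zero, provided that beads excluded from the fit show no remaining lean.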